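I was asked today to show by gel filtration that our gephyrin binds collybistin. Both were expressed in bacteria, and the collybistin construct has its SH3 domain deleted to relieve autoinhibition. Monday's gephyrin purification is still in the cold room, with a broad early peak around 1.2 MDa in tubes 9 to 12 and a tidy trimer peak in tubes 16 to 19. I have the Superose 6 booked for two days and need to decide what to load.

My instinct is to take the tidy peak, but trimers in plain buffer will run separately from collybistin, even with SH3 gone. Assembly seems to need E-domain dimerization, which is suppressed in trimers. So my first job is to save tubes 9 to 12 as their own pool.

I'll test each pool with and without Folch fraction I brain lipids, dissolved in buffer containing 1% dodecyl maltoside (DDM). Gephyrin, collybistin and lipid go in at about 17 µM each. After 30 minutes on ice and a spin, I'll run them in reducing Tris, pH 7.5, with 150 mM NaCl, plus 0.01% DDM for the lipid samples.

I expect a void complex, apparently over 5 MDa, from the early pool without lipid, roughly as much from trimers with lipid, and the most from the early pool with lipid. I'll compare void heights and each protein's distribution on gels. Lipid alone moves collybistin, so each protein also needs a solo run with micelles. I can't claim a true mass or stoichiometry from void elution.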